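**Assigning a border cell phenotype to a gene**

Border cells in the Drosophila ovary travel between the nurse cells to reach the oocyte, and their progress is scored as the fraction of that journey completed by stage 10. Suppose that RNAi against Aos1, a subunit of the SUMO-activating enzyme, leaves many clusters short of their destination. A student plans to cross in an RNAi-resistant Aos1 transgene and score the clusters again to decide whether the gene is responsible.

A hasty verdict of "no rescue, therefore off-target" could discard a real requirement for Aos1. The protein functions in a complex with Uba2. When such a subunit is made from a transgene, it may exceed the available partner and remain inactive or aggregate, even though the partner's RNA was never attacked.

The decisive cross therefore supplies resistant Aos1 and Uba2 together, under the same driver. Build four RNAi genotypes, carrying a neutral transgene, Aos1, Uba2, or both subunits, and score them beside a non-targeting control. Balance the number of UAS constructs so that dilution of GAL4 cannot mimic rescue. Check also that Uba2 and the pair leave migration normal in the absence of RNAi.

Judge every genotype against both the stalled and the normal clusters. When the pair succeeds and neither subunit does, the evidence favors a specific effect that depends on the partner. Uba2 RNAi should then stall clusters too.

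This reasoning rests on limited work in mice. Comparing soluble and total Aos1, with and without added Uba2, helps establish whether it applies in flies.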